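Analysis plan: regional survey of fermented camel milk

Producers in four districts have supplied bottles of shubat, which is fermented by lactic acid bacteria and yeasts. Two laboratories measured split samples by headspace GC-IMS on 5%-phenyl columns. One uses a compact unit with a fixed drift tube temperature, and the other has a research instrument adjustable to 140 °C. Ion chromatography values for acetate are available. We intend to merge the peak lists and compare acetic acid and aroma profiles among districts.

Peaks at acetic acid's retention and drift times can belong to other compounds. Ethyl acetate can supply two and diacetyl another, while dairy samples with about 700 mg/L of acid may yield no acid signal. Evidence is limited and some instruments resolve all three compounds, so shared labels cannot simply be merged.

Each laboratory will first record individual standards of the acid, ethyl acetate, diacetyl and ethanol. Each will then analyze a low-yeast cultured camel milk whose assayed acetic acid equals or exceeds the survey maximum, spiking at matched pH if necessary.

Wherever this control fails to produce the candidate peaks, the acid label will be withdrawn. Replacement labels will be tentative and will require a match to that laboratory's own standards. District comparisons of acetic acid will then use ion chromatography.

If diacetyl overlaps the acid, the compact unit will receive a polar column. The adjustable instrument will be tested across 60 to 140 °C, with 120 °C a plausible choice. Both sites will reconfirm separation, including ethyl acetate, with standards and ethanol-rich shubat.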